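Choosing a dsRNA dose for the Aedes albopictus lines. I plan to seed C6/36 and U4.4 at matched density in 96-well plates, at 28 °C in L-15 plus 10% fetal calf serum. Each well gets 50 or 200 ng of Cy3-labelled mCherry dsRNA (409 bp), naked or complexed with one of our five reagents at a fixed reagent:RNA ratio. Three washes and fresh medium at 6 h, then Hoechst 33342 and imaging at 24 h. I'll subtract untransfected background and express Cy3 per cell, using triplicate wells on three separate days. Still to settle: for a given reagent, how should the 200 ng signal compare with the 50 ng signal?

Cy3 per cell reports how much labelled material a cell has taken up or bound firmly and then retained. With the reagent:RNA ratio fixed, going from 50 to 200 ng supplies roughly four times as many broadly similar complexes. These reach the cells and enter mainly by endocytosis, so uptake over 6 h should rise with dose until binding or internalisation becomes limiting.

Could the higher dose add enough reagent to harm the cells and reverse that trend? In roughly 100 µL, 200 ng is about 2 µg/mL, an ordinary transfection dose for this format, and exposure lasts only 6 h in serum. A reversal would take severe toxicity, which is unlikely and would be obvious in the Hoechst counts. Modest cell loss is already handled by expressing the signal per cell.

For a given reagent, 200 ng should therefore give the higher signal in both C6/36 and U4.4. I expect about fourfold if uptake stays proportional, and less, perhaps two- to threefold as a rough guess, if it begins to saturate. Naked dsRNA should follow the same direction, although its signal may be too near background for a reliable ratio.

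I'll use identical, non-saturating exposures, average the triplicates, and calculate the 200:50 ratio for each day, giving three independent values per reagent and line. A ratio near four favours 200 ng for maximum loading, while a ratio near one means 50 ng is enough.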